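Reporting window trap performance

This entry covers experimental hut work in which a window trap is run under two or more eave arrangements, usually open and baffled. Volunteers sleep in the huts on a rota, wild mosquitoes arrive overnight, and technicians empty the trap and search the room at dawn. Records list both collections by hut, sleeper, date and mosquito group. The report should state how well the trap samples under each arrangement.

These records arise from two events in sequence: a mosquito gets inside, and then it is trapped, stays in the room or escapes. Baffles can affect both. With T in the trap and R in the room, the share T/(T+R) rises whenever R falls proportionally more than T, even if the trap catches fewer.

1. List T, R and their sum per hut-night by arrangement, separately for anophelines and culicines. This comes first because a percentage hides which count moved.
2. Calculate baffled-to-open ratios and confidence intervals for all three, adjusting for hut, sleeper and date. Give most weight to T, since it shows whether capture increased.
3. Divide the pooled trap ratio by the pooled room ratio. This gives the share's odds ratio and reveals which count drives it.
4. Only now describe the result, because rotation and significance cannot identify a mechanism. A higher T with a steady or larger total makes diversion into the trap plausible. With a flat or lower T and a reduced R, attribute the higher share to fewer mosquitoes in the room and state that increased capture was not shown.
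5. Qualify the explanation. A reduced total despite blocked exits points to restricted entry, which remains only a possibility unless entry was measured. Broad intervals can conceal a true gain. If counts are missing, say that the share cannot establish better trapping.
6. Repeat these checks for percentages based on control huts, since altering their eaves also alters the denominator.
7. Quote performance for the arrangement closest to local housing, where the trap will be used, and mention that escapees went uncounted.

Support for an entry effect is thin and varies among laboratories, so examine the totals at each new site. The entry concern does not apply when known numbers are released indoors.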